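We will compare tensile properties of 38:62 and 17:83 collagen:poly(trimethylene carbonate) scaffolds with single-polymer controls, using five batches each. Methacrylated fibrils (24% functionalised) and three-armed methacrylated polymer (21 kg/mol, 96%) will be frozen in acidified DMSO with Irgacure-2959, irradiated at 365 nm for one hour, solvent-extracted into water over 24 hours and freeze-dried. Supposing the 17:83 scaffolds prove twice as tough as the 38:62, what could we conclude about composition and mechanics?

Your interpretation depends on the weighed ratios surviving processing, so I would follow each component through. Freezing concentrates both between the DMSO crystals without removing either. On irradiation, they join the network or remain unattached. With 96% functionalisation, almost every three-armed chain carries at least two methacrylates, and each collagen fibril carries many even at 24%, so an hour should anchor most of both.

Extraction then removes DMSO, initiator and some unattached material. Could it strip one polymer preferentially? Fibrils are large and entrapped, while poly(trimethylene carbonate) is insoluble in water, so only limited loss early in the exchange is likely. Turning 38:62 into 17:83 would require losing about two thirds of the collagen. Modest losses would shift the ratios slightly and preserve their order, as dry mass recovery can confirm.

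Freeze-drying removes water but neither polymer. Shrinkage and porosity may differ and affect the calculated stress, although that is part of how composition shapes a scaffold, so report density alongside toughness.

You could conclude that the formulation richer in poly(trimethylene carbonate) gives scaffolds twice as tough under your test conditions, consistent with more rubbery, extensible network. State the ratios as feed ratios and specify hydration. Two blends won't establish an optimum.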